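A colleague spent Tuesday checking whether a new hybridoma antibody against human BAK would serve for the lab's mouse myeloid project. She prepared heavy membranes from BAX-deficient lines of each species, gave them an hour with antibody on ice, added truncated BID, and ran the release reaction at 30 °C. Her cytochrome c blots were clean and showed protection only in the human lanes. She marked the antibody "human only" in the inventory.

The blots are sound, but the label goes beyond them. Mouse BAK never met the antibody in the warm without BID also being present. If it binds slowly, even an hour on ice may leave it mostly free, and activation can then destroy the epitope. The human lanes would look perfect either way. A reluctant loop near the epitope is one proposed cause of such slowness, though the evidence comes from just one antibody.

She should change the entry to "inconclusive" and split fresh membranes from each species between ice and 30 °C. Each 50 µL gets 5 µg of antibody for 30 minutes, and BID goes in only afterward. Equally warmed tubes without BID, with and without antibody, will expose release caused by the handling itself.

A native gel shift at the end of each pre-incubation should show more complex wherever protection improves. Partial protection calls for more time until the shift plateaus, and then more antibody. If mouse BAK still resists, she can record no inhibition under those stated conditions.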